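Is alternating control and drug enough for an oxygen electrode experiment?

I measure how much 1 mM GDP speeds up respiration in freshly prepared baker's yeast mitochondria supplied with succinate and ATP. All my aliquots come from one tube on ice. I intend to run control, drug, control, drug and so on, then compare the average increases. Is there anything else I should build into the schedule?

Best answer: Yes, begin with an untreated GDP trace and report it separately. That trace can show roughly 2.3-fold stimulation, whereas later aliquots give about 1.25-fold for hours. Alternation cannot cancel a drop that happens once, so your controls would be inflated and an inactive drug would look inhibitory. After 15–30 minutes, repeat vehicle runs until two successive increases over baseline agree within your normal repeatability. Only then alternate, ending on vehicle to confirm stability. The evidence is from one laboratory and strain, so check each preparation.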